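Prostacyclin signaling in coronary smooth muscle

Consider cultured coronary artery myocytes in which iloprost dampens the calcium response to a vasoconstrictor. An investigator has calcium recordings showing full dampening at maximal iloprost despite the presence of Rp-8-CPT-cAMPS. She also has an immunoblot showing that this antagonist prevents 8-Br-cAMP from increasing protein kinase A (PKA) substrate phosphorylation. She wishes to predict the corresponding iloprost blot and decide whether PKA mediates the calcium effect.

The best starting prediction is that iloprost-evoked phosphorylation will be partly reduced. Reserve, the capacity to lose signal without losing response, is a property of each readout. An immunoblot combines many substrates and PKA pools, but calcium regulation may depend on one small pool that stays saturated. Reasoning from calcium thus underestimates inhibition on the blot, and reasoning from the blot overestimates loss of function.

Begin with parallel iloprost concentration curves for cAMP, phosphorylation and calcium dampening. A wide gap between the functional and cAMP curves does not establish any reserve for phosphorylation.

Then select iloprost and analog doses that phosphorylate to a similar extent, and test each against 1 mM Rp-8-CPT-cAMPS. Fractional inhibition equals 1 − A/B, where A is the increase over basal with inhibitor and B is the increase without it. Substantial but incomplete inhibition is fully compatible with an intact maximal calcium effect.

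Change the site of inhibition next. The ATP competitor H89 can affect the receptor response more than the analog response, reversing the order. Its poor selectivity calls for confirmation with the peptide PKI and an inactive control. Verify delivery by blot, since viral expression may work where permeant peptide does not.

Assess function over the whole concentration range. Report the maximum and ΔpIC50 (control minus inhibited), which gives a fold shift of 10^ΔpIC50. Expect the antagonist to shift the curve roughly threefold with its maximum preserved, whereas H89 and PKI may depress the maximum.

Finally, inhibit adenylyl cyclase at submaximal iloprost. Well-mixed cAMP that scales with dose predicts a shift of 1/f, where f is the fraction of synthesis remaining. Absence of a shift suggests local saturation. Address resistant cyclase by verifying that cAMP and phosphorylation decrease and by testing whether a receptor generating less cAMP is more susceptible.

These magnitudes have limited support from one cell type, with local cAMP inferred, and should be checked against each preparation's own curves.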